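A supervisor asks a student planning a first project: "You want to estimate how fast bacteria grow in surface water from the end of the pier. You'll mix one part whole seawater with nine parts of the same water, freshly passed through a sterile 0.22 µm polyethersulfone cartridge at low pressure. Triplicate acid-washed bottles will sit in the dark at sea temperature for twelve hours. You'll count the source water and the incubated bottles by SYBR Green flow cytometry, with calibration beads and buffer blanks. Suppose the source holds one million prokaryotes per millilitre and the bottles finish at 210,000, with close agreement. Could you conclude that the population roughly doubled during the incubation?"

Your calculation would be that a tenfold dilution starts at 100,000 cells per millilitre, so 210,000 represents a 2.1-fold increase. A doubling in twelve hours is plausible for coastal bacteria. Beads and buffer blanks take care of counted volume and instrument background, and close triplicates make random contamination unlikely. Residual grazing would reduce the increase, so it could not create a false one.

However, you never measured that starting value. It assumes that the nine parts of filtrate contribute nothing to the count. A sterile cartridge adds no organisms of its own, but some very small marine cells can pass through 0.22 µm pores, even at low pressure. Most viruses pass too, and since they stain with SYBR Green, the brightest can overlap with dim prokaryotes. Buffer blanks reveal neither, and all three bottles share the same filtrate, so their agreement is no protection.

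Because filtrate makes up most of each bottle, modest carryover matters. If it holds 1% of the source count, you start at 109,000 and still have nearly a doubling. At 5%, you start at 145,000 and the increase is only about 1.45-fold. At about 12%, you start near 210,000 with no growth at all. From general expectations, I would guess that an intact cartridge lies near the low end, making some growth likely, but that guess is standing in for the denominator of your result. Nothing you counted distinguishes these cases, or would reveal a poorly sealed cartridge.

So you could not yet conclude that the population doubled, because an assumed baseline risks overstating growth. Count each bottle immediately after mixing, using the same stain and gate as at twelve hours, and calculate growth from those paired measurements.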